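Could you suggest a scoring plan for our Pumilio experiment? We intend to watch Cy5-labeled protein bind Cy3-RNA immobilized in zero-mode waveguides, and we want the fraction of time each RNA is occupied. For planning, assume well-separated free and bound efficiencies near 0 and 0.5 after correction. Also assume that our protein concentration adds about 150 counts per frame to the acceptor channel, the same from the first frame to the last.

Ordinary background subtraction and a midpoint cutoff will do. That cutoff becomes unreliable when the acceptor drifts up and down without the donor dropping, because the inflated FRET can pass for binding. Your extra 150 counts stay constant, so a single subtraction removes them, and you need no additional donor-based score.

Subtract each channel's background, discard frames where the donor blinks or has bleached, and calculate acceptor intensity divided by the sum of both intensities. Count frames above 0.25 as bound, and report their share of the usable frames as occupancy.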